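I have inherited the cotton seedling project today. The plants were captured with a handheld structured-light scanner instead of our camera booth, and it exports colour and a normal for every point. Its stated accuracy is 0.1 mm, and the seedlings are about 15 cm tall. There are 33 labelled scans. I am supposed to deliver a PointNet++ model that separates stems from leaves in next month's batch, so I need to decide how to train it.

Colours and stored normals survive however far I move the points. I can therefore make positions too noisy to memorise while leaving clues to organ identity, which is probably why heavy jitter helps small training sets like mine.

My instinct was to use 0.1 mm, but that may do next to nothing. The promising range is 4-11% of height, roughly 6-17 mm, where stem F1 can gain around 15 points even though organs dissolve visually.

I will rescale to unit height, fix the normals, and perturb each coordinate with new, independent Gaussian noise at every training load, without clipping. Everything else, including evaluation scans, stays clean. I must make sure the loader does not recalculate normals afterwards, since heavy noise might then hurt.

My grid is σ = 0, 0.02, 0.04, 0.08 and 0.12, with several seeds apiece. I will keep going until validation stem F1 flattens and choose within that stretch.

The evidence is thin, and this scanner's colour may be less informative, so I will watch for rising held-out loss and confirm on seedlings excluded from tuning.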